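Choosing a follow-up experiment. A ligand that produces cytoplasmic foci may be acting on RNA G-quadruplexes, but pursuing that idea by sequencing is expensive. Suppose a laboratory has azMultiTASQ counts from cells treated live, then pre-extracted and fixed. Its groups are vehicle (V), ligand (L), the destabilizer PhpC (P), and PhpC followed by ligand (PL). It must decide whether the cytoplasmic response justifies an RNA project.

The decision should rest on how much the ligand adds to each background. PhpC alone may lift cytoplasmic counts four- to fivefold here, so PL can exceed L despite real suppression, and a sound project could be abandoned. This rise is not firmly established, so inspect P/V first. Then compute R = (PL/P)/(L/V) per experiment and test log R across repeats. Follow-up is supported when the ligand clearly raises counts, R falls below one, and PL − P is smaller than L − V while foci remain individually countable.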